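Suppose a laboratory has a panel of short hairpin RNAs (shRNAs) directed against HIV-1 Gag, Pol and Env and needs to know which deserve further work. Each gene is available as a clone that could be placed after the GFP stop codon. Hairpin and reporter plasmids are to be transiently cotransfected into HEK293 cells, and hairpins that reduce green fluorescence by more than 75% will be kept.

The size of the reporter insert helps determine which hairpins pass. In this system, most give less knockdown on a 1.5–3 kb insert than on a fragment of about 500 bp. The difference averages around 15 percentage points, so a whole-gene reporter saves cloning at the price of rejecting many good hairpins.

Divide the regions containing the target sites into fragments of 425–650 bp, clone each after the stop codon of a separate GFP reporter, and test every hairpin against its own fragment. Include an untargeted red reporter and read the cells by flow cytometry at 48 hours. With R as the green-to-red ratio:

Knockdown (%) = 100 × (1 − R with hairpin / R with empty vector).

This normalisation corrects for transfection differences, but it cannot recover knockdown lost to a long insert.

Shortening improves the reading for most hairpins, although some remain weak, and it has not been shown to improve their ranking. Shortlist those exceeding 75% with a red signal near the control's, and advance the ones that also suppress the native transcript.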